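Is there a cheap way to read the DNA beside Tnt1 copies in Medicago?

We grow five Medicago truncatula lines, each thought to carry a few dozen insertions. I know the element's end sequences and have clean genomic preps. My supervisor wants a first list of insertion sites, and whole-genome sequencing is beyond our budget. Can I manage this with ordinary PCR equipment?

Yes. People generally reach for adapters or successive nested reactions, assuming that degenerate priming must swamp the target. Those cost extra time and are often unnecessary if you keep low-stringency cycling very short.

Your Tnt1 primer should point outward, match about 30 bases and carry a 19-base 5' extension. Its partner has that extension, ten fully mixed bases and a palindromic six-base 3' end. Test four partners in separate tubes.

Use 0.2 µM Tnt1 primer, 0.4 µM partner, 35 ng template and Taq. Twenty cycles at 72°C build up single-stranded flanks. Next, anneal at 55–65°C for **three cycles or fewer**. Finish by amplifying a 25-fold dilution with 0.4 µM primer matching the extension, for 25 two-step cycles at 70°C.

The resulting bands should be genuine insertion borders, most likely because a border depends on one improbable partner priming and a spurious product depends on two. Run each starting primer by itself as well, and shorten the low-stringency stage first if the partner smears heavily.

Experience outside maize is thin, so clone and sequence to confirm the element-to-genome transition, and do not call your list complete.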